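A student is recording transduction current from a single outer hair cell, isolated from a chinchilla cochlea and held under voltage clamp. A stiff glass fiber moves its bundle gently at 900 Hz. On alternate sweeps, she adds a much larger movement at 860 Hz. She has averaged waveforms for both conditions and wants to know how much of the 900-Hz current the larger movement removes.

A recorded difference is the sum of each contributing cell's change: R = Σ ΔAₖ exp(iφₖ). At the round window, a nearby second tone suppresses cells at the traveling-wave peak, whose phases φₖ vary so rapidly that their currents largely cancel. A tone an octave higher gives a larger difference there, but tests its own place.

Here there is one isolated cell, so the sum has one term and nothing cancels. Keep both frequencies and subtract the complex 900-Hz amplitudes as usual: R = I(alone) − I(together). This is the current removed.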